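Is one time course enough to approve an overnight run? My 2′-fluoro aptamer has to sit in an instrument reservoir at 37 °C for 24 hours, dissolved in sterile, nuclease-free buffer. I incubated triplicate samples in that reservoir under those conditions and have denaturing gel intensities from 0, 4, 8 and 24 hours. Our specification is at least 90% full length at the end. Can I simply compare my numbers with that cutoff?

The natural first move is to apply the cutoff directly, and here it is correct. Fixed thresholds mislead when one serum represents many people, whose differing nuclease activities can change half-lives more than tenfold. That is when you need multiple sera and a clinically proven aptamer for comparison. Your aptamer sits in nuclease-free buffer, so that source of variation is absent. Divide each 24-hour full-length intensity by its starting value, and approve the run if the replicates clear 90% with room for measurement error.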